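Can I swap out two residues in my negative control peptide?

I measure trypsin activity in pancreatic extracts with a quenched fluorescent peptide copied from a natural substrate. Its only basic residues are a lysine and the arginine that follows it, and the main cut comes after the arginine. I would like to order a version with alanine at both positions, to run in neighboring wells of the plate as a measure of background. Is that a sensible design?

Best answer: Residues at a cleavage site can also matter to a protein's normal job. That is why a knock-in animal should start with only the arginine before the cut changed, preferably to glutamine, since replacing its neighbor too can leave the animal resembling a knockout.

Your peptide, however, goes into a plate, where it has no biological job to lose. Trypsin cuts after lysine as well as arginine, so order the double alanine version. Check that it dissolves and that purified trypsin does not raise its signal, and use it as planned.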